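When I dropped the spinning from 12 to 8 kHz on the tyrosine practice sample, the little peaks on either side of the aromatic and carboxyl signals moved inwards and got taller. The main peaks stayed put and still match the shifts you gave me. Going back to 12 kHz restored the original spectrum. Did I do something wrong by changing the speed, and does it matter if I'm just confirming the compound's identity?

You did nothing wrong, and it doesn't affect the identification. Those little peaks are spinning sidebands, and they behaved exactly as they should. The main peaks are at the isotropic chemical shifts, which don't depend on spinning speed, so those are the ones to compare with the reference values.

Sidebands appear at whole multiples of the spinning frequency on either side of their parent peak, so slowing down moved the first pair from 12 kHz away to 8 kHz away. On a 400 MHz instrument, for example, that is a change from about 120 to 80 ppm in the carbon spectrum. They grew because slower spinning averages the orientation dependence of the shift less completely, leaving more intensity in the sidebands. That dependence, called chemical shift anisotropy, is large for aromatic and carboxyl carbons and much smaller for aliphatic ones. Getting the original spectrum back at 12 kHz also shows that the sample came through unchanged.

For confirming identity, I'd use the 12 kHz spectrum, because more of the signal is in the main peaks and there is less clutter. Mark the sidebands with asterisks, leave them out of your peak list and record the spinning speed. Go by positions rather than heights, since heights also depend on the speed and the cross-polarisation settings.

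Changing speed is fine as long as you stay within the rotor and probe ratings, though it's worth rechecking the cross-polarisation match if the signal drops after a big change. In fact, you've just done the standard test for sidebands. Whenever you're unsure about a small peak, change the speed by 1 or 2 kHz and see whether it moves.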